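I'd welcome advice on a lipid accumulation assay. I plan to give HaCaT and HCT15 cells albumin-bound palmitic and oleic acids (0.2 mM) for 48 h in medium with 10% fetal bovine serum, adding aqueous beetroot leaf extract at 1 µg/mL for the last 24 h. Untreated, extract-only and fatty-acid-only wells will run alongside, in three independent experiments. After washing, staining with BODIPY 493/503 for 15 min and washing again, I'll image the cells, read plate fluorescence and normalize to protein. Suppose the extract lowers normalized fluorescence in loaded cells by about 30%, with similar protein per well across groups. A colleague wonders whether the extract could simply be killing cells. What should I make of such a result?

The obvious reading is that the extract reduces neutral lipid stored in fatty-acid-loaded cells, since BODIPY 493/503 mainly stains lipid droplets.

Toxicity could undo that if the extract killed the most heavily loaded cells or left many dying cells with little lipid. However, dead cells of these adherent lines mostly detach and wash away, so killing on a scale that explains a 30% drop should lower protein per well. Yours is similar across groups, including the extract-only wells and those given extract with fatty acids. Normalization also corrects for small differences in cell number. Besides, 1 µg/mL is a very low dose for a crude aqueous leaf extract, and your images would reveal widespread rounding or shrinkage.

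Cell death is therefore an unlikely explanation, and the straightforward reading holds. Provided the three experiments agree, you can report that the extract lowers neutral lipid staining per unit protein by about 30% in loaded cells, with no evident cell loss.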